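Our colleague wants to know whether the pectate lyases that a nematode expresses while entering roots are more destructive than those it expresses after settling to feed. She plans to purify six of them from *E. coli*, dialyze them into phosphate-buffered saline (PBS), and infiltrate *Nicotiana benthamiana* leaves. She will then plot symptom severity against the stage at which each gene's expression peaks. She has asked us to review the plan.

The plot depends on the symptom scores, and PBS can distort them badly. At least one nematode pectate lyase macerates these leaves within hours in pH 3.8 buffer, although a week in PBS produces only faint yellow lesions. If her early and late enzymes suit PBS differently, she could create or erase a relationship with timing.

She should first assay each enzyme on 0.2% polygalacturonic acid with 0.1 mM CaCl2, in 50 mM buffers spanning pH 3.8 to 10, reading absorbance at 235 nm against matching blanks. She should then dialyze each into phosphate-free buffer near its optimum and infiltrate at 0.3 to 0.5 mg/mL beside that buffer alone. Five hours, two days and seven days are useful scoring times.

The controls will expose direct buffer injury, but will not show whether a buffer makes tissue easier to digest. Nor has anyone established that individual buffers give a truer ranking. We recommend that she replace the common PBS step, label every point with its buffer, and ask first which stages express enzymes capable of maceration.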